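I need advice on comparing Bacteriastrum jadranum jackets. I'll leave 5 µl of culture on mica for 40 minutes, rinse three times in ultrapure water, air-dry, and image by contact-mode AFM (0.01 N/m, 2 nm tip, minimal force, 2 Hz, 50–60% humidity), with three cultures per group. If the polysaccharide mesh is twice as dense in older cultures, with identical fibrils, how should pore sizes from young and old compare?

The obvious expectation is that older cultures will have smaller pores. If twice as dense means twice the fibril length per unit area of the flattened jacket, with the same arrangement, typical pore width should be roughly halved and pore area roughly quartered. Fibril heights should be the same. Fibril thickness and tip broadening will take a little off every opening, proportionally more from the small ones, although a 2 nm tip keeps the broadening modest.

What could undo this is the tip dragging or tearing fibrils, since contact mode applies a sideways force. To erase or reverse a twofold difference, it would have to rearrange the mesh extensively and open up the older one preferentially. That would be a serious possibility for a loosely attached, hydrated gel. Your fibrils, however, will have been dried onto mica, where they adhere along their length. A 0.01 N/m cantilever applies only about 0.1 nN for 10 nm of deflection. Capillary adhesion at your humidity will add more, perhaps a few nanonewtons, but dried polysaccharide networks generally tolerate that, and both groups have identical fibrils under the same conditions. Dragging would also reveal itself as streaks and mismatched trace and retrace images.

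The straightforward expectation therefore holds. Comparing culture means, you should find clearly smaller pores in the dried jackets from older cultures, at roughly half the width and a quarter of the area of those from young ones.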